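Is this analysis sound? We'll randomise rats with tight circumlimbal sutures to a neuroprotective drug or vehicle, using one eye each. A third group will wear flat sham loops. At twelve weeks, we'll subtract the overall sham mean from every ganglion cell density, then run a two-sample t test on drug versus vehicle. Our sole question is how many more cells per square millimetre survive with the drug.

Best answer: Subtracting an operated control is worth pausing over, since a control that shares the injury makes everything measured against it look milder. Your shams may well be injured. Flat loops can turn hypertensive in three to five weeks, apparently by tightening. Estimating pressure damage itself would call for visibly gapped loops, verified weekly against a predetermined pressure limit.

For that bias to reach your answer, though, the sham value has to remain in the calculation. Yours cancels: (drug − sham) − (vehicle − sham) = drug − vehicle. Subtracting one constant also leaves both variances alone. Whatever happens to the shams, your difference, confidence interval and p value are identical, so run the test as planned.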